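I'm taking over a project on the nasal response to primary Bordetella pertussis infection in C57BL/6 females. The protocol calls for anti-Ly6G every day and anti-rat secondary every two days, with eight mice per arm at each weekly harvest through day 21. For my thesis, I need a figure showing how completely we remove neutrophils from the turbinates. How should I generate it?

Every nasal neutrophil count is made up of Siglec-F+ cells and Siglec-F− cells. Your regimen keeps the first group down, whereas the second drops less predictably. Adding them together can produce a convincing decline even when one group largely remains. Experience varies from lab to lab, so let your figure test whether this happens in yours.

Make one panel per subset. To obtain the counts, label blood cells with intravenous PE anti-CD45, using 1.5 µg in 200 µl PBS 10 minutes before euthanasia. Stain Siglec-F with the surface markers and keep it out of the dump. Add the Ly6G stain after fixing and permeabilising, as your dosing antibody obstructs surface binding. Split the PE-negative CD11b+ Ly6G+ gate on Siglec-F.

Plot absolute counts beside those of infected, isotype-plus-secondary controls from the same week, and tabulate percentages. Show depletion as 100 × (1 − ratio of treated to control mean counts), with confidence intervals and thresholds chosen in advance. Write that both populations were depleted only if their intervals sit above those lines every week.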